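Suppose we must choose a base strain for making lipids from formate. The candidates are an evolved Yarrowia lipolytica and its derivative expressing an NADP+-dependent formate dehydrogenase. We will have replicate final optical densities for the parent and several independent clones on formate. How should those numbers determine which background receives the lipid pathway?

Write the clone-to-parent density ratio as R = B × S, where B is the enzyme's potential benefit and S is the clones' relative growth retention under oxidative stress. Thus R = 1 cannot exclude B > 1. In one evolved lineage, protection lifts R from about one to two without helping the parent. Therefore measure R with and without 10 mg/L butylated hydroxytoluene, matching solvent. NADPH's role in S is unproven, and laboratories' results diverge, so assay reactive oxygen species in every build. If R clearly exceeds one only under protection, choose the derivative and add SOD3 or GSR1.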